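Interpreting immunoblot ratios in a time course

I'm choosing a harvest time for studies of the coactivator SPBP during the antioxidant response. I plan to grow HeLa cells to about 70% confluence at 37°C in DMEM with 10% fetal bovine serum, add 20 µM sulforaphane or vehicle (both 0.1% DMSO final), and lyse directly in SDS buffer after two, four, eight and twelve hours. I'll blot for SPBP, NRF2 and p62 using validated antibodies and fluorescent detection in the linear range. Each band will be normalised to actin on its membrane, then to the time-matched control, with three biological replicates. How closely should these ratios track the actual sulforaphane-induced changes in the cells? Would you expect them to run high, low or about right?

Each final value is the target's fold change divided by actin's fold change, so bias requires something that affects treated and control samples differently. Incomplete transfer of a large protein such as SPBP largely cancels when both samples share a membrane, while time-matched controls account for DMSO and increasing confluence.

One candidate is a change in actin. Sulforaphane at 20 µM can slow HeLa proliferation and eventually cause apoptosis. However, actin would have to fall by a third per cell to create a false 1.5-fold induction. It is abundant and long-lived, making such a loss unlikely within twelve hours. A modest reduction in cell number lowers target and actin together and is corrected by normalisation.

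Another candidate is unequal recovery. Treatment drives NRF2 into the nucleus and can move p62 into poorly soluble bodies, while SPBP associates with chromatin. A mild detergent could leave these pools behind and understate induction. Direct SDS lysis recovers them and rapidly stops degradation of short-lived NRF2, leaving little room for a treatment-dependent loss.

The ratios should therefore be about right for changes in total cellular protein, with no consistent upward or downward bias. The exact NRF2 fold change will probably be least precise because its control band is faint. NRF2 should rise by two to four hours and p62 later, and the measured SPBP time course can be used as it stands to choose the harvest.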